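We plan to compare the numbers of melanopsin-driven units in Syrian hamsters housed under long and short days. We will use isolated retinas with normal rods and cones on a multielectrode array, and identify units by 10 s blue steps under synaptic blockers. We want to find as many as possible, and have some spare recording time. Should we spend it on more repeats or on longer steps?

Most people would add repeats, but repeats cannot reveal a cell whose firing is unchanged by that stimulus. In red-cone mouse retina, 10 s steps under blockade can miss about two thirds of putative ipRGCs. That result varies between labs and can't be assumed for hamsters, so check the risk in a few retinas from each housing group.

Of your options, try 60 s steps first, though they aren't a proven fix. To see what they leave out, start each pilot without drugs, interleaving bright melanopsin-high and melanopsin-low lights matched for hamster cones. Look for greater sustained or prolonged firing to the high light with no equivalent onset increase. Both lights should be expected to saturate rods transiently. Validate the pair afresh, because native M-opsin overlaps strongly with melanopsin and rod or cone artefacts can give false positives.

If spectral-only units don't exceed the number obtained with shuffled labels, stay with blockade. If 60 s steps recover most of them, choose longer steps. Otherwise, spend the spare time on the validated spectral test and accept units passing either.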